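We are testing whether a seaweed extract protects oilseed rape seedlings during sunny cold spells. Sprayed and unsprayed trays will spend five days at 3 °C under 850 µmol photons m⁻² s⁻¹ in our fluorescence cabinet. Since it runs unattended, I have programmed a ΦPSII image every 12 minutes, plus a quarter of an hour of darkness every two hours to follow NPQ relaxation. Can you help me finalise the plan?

Frequent saturating pulses can substantially inhibit chilled Arabidopsis despite adding little light, so your spray might end up being tested against measurement injury. Start with one measurement every 60 minutes. Cut the darkness to two minutes, followed by a second pulse, because longer interruptions can also cause stress. The evidence is thin, and oilseed rape may have a different limit. Keep sprayed and unsprayed companions in identical conditions, pulsed only before dawn, and compare Fv/Fm daily and ΦPSII once at the end. If the hourly seedlings do worse, measure less often.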